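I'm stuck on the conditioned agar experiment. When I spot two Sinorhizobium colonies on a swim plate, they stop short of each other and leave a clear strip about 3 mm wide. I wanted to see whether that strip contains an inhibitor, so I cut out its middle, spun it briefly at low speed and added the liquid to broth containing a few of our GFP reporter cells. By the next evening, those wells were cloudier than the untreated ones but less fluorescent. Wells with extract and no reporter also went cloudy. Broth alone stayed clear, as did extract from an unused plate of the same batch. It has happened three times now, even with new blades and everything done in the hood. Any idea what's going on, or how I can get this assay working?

The strip probably contains live Sinorhizobium. Soft agar can look clear while holding many cells, even where their growth and swimming have stalled. A gentle spin leaves them in the liquid, where they outgrow your reporter, giving more turbidity and less GFP.

1. Plate tenfold dilutions of the extract down to 10⁻⁶ to confirm this, looking for nonfluorescent colonies resembling your strain.
2. Spin at about 15,000 g for ten minutes, then pass the supernatant through a 0.22 µm low-binding filter. Check that filtrate without reporter stays clear.
3. Compare it with filtrates from unused agar and from just outside a lone colony, which may also hold cells, following OD and GFP over time.

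Add concentrated medium to equalise nutrients, since depletion alone can produce the gap. Inhibition that survives feeding supports an inhibitor. If filtering removes all activity, try growing the reporter across a 0.2 µm membrane from the strip.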